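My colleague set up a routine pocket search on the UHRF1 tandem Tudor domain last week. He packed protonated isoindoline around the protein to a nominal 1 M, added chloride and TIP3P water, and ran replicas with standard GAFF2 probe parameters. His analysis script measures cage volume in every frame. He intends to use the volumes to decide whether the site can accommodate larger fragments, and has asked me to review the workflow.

The workflow needs a check on the solution before those volumes can support a decision. It assumes that the probes spread out from their starting positions, yet this cation can π-stack strongly enough in this model to remain unevenly mixed. Small volumes could then reflect a shortage of free probe and lead him to reject a usable site.

He should treat the existing replicas as a pilot, plotting g(r) between ring centres and following cluster sizes over time. If the probes are dispersed, the runs can stand. A large peak between 3.5 and 6 Å together with enduring stacks means he should rerun.

For the rerun, each probe needs a zero-charge dummy held at its aromatic centroid. Pairs of dummies take Lennard-Jones values of Rmin = 12 Å and ε = 0.0001 kcal/mol, which act as a short-range barrier. All dummy cross terms must be zeroed explicitly, since default mixing rules would push away water and cage residues.

Experience with this remedy is limited. I would accept volumes only from frames after mixing, with the stacking peak absent and g(r) flattening near one.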